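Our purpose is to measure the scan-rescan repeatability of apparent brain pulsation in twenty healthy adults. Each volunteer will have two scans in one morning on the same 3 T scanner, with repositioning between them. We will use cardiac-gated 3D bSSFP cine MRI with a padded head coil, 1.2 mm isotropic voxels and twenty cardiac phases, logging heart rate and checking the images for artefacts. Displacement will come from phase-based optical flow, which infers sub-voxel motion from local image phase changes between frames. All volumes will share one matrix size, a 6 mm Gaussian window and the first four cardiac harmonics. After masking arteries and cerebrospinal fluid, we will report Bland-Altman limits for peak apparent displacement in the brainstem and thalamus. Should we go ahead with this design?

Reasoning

Cine bSSFP gives image intensities across an averaged heartbeat, and the algorithm converts local changes in their spatial pattern into displacement. Brain tissue moves by only around a tenth or two of a millimetre, well below the 1.2 mm voxel, so I first wonder whether there is enough signal. A small shift still changes intensities smoothly at tissue boundaries, and the window pools many voxels. Twenty phases comfortably support four harmonics, while discarding higher ones reduces noise. The thalamus has less internal contrast and may repeat less well, but that would be a legitimate finding.

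Intensity can also change without tissue moving, particularly through blood and cerebrospinal fluid flow. Masking afterwards will not remove everything that the 6 mm window has mixed into neighbouring tissue, so a repeatable value could include some flow signal. That would matter for a claim about true tissue motion. Here the stated quantity is apparent displacement and the question is whether it repeats, so such a bias does not undermine the conclusion.

Next I consider what changes between scans. Repositioning alters the shim, banding and voxel alignment, and heart rate may drift. These belong in a scan-rescan estimate, and the padding, heart rate log and artefact checks deal sensibly with gross problems. Processing could introduce differences if the filters changed scale between volumes, but a common matrix, voxel size and window keep them fixed.

Finally, twenty pairs give limits of agreement with a standard error of roughly the square root of three over twenty, or 0.39 times the standard deviation of the differences. Each limit is therefore uncertain by about 0.8 of that standard deviation either way. This is modest precision, but adequate to show the scale of the disagreement in each region.

Yes, go ahead with the design as it stands. I am confident that it can give a useful estimate of same-morning, same-scanner repeatability for apparent pulsation in the brainstem and thalamus.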